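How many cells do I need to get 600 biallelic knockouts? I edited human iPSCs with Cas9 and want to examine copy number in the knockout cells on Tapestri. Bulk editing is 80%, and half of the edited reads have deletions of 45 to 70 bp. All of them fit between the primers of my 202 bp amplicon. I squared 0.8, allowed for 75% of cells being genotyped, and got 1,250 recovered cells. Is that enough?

A cell is called biallelic only after its edited alleles survive amplification, library preparation, and filtering, which typically demands ten reads and a 20% allele fraction. Deletions longer than about 40 bp can fall out of this process in short amplicons, even with their primer sites present. Yours leave products of 132 to 157 bp, below the rough warning level of 170 bp.

Budget as though only small indels will register. With bulk editing E and long-deletion share L, that is E × (1 − L) = 0.8 × 0.5 = 40%. Your own calculation then becomes 600 / (0.4² × 0.75), or 5,000 cells, four times your estimate.

Squaring assumes independent alleles, so replace that placeholder with a pilot. Sequence one population both ways, compare the indel-length histograms, and try a longer amplicon if its reads can reach the cut. Then divide 600 by the measured biallelic fraction and the genotyping rate. Remember that some apparent heterozygotes may be knockouts with an unseen allele.

This precaution rests on limited evidence, so abandon the discount if your pilot recovers the deletions.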